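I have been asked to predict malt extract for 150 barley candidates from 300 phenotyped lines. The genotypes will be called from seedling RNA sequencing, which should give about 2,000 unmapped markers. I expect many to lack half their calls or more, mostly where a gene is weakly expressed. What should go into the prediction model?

Ordinarily I would mask known calls and settle for marker means if an imputer recovered them badly. But in cereal panels with mostly random gaps, multivariate imputation helps prediction most under heavy missingness, where recovery is worst. My gaps follow expression, so I need to check that this carries over.

I will keep markers up to 70% missing, fill one copy by random forest regression on the other markers and another with means, and compare ridge regression on identical, repeated cross-validation folds. I will keep the forest if its malt extract gain exceeds the variation between repeats, however poor its recovery.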